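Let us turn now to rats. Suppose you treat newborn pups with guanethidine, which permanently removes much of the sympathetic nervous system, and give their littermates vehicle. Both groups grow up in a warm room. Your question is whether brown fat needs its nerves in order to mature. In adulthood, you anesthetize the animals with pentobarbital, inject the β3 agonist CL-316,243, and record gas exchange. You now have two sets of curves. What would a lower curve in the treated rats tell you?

Repeat the measurement in conscious animals before you interpret it. The agonist gets around the missing nerves to fat, but burning fuel still takes oxygen, which the heart and lungs must supply. Pentobarbital depresses both, and an animal without sympathetic reflexes probably cannot make up the shortfall. The same anesthetic dose can therefore open a wide gap between groups whose fat is equally good.

This reasoning rests on limited mouse evidence, and the circulatory explanation has not been tested directly. The amounts I give are mouse settings too, so pilot the dose and chamber temperature in your rats.

Weigh each animal, cage it singly at 33 °C to minimize cold-driven heat production, and record about 90 minutes of acclimation. Next, inject saline, which shows you what handling alone does. Let the trace settle for an interval chosen from your pilots and used for everyone. Then give 1 mg/kg of CL under the skin and record for three hours.

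Average energy expenditure from about minute 40 to minute 180, making sure neither injection spike intrudes, and subtract the settled baseline. Model that increase as `treatment * sex + body mass`, and compare treatments within each sex. Look at the activity records, because a restless rat also burns more. Some deficit may survive all this.

Now take the circulation out of the question. Digest fresh brown fat with collagenase and read steady oxygen consumption at baseline, then after 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP in turn. Run the groups side by side and repeat with chambers exchanged. Report basal and basal-normalized rates. Since normalized rates tell you only about responsiveness, also measure depot mass, UCP1, and respiratory chain proteins. If the tissue passes all these tests, your lower curve points to something elsewhere in the rat.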